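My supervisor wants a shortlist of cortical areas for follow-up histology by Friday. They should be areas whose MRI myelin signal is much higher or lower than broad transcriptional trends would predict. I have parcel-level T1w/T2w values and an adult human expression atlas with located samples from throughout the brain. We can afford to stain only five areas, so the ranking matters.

I am ranking residuals, so poorly estimated trends could make ordinary areas look exceptional. Using just cortex would sacrifice the between-structure contrasts that help anchor those trends.

I'll normalize structures together and train partial least squares on every sample, with standardized (|x|, y, z) as the response. Afterward I'll project the cortical scores into parcels, regress T1w/T2w on the roughly three components, and sort by absolute residual.

Whole-brain training has only narrow support so far. Before ordering tissue, I'll check whether a cortex-trained version fits worse and which areas change rank.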